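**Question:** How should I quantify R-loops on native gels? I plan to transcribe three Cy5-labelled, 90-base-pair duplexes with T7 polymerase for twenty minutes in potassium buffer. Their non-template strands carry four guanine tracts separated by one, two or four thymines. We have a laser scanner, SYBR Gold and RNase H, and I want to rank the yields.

**Best answer:** Your products may fold differently, and a test that recognises only some folds reports the others as missing. Certain peptide fibrils, for instance, lack the standard X-ray peak for β-sheets despite containing them.

RNase H could similarly shortchange your one-thymine construct and scramble the ranking. R-loops with a short-looped G-quadruplex can partly resist mild digestion, probably because that fold is especially stable.

So divide both shifted bands by total Cy5 signal in the undigested lane. Both should vanish when 1 mM ITP plus 4 mM GMP replaces GTP, and only the slower with 7-deaza-GTP plus GMP. Both should run well above untranscribed, quadruplex-folded DNA. Resistance varies between labs, so check yours with digestion time courses at 25 and 37 °C.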